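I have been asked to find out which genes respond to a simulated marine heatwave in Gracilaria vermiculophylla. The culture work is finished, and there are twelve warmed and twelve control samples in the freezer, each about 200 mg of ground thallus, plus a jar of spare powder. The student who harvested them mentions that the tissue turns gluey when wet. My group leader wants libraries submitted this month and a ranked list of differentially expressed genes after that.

The gene list depends on getting enough intact RNA from tubes I can use only once. Gluey tissue makes me think of CTAB with lithium chloride, but Gracilaria is an agar-producing red, and I should expect that route to recover a quarter or less of what guanidine and a silica column would. CTAB earns its place mainly with phenolic-rich browns. Here, stopping RNases quickly probably matters more, and long handling and precipitation lose material. Uneven degradation could even masquerade as a heat response.

So I will use an ordinary plant RNA column kit. I will vortex the still-frozen powder in its guanidine buffer, spin out the debris, add ethanol to the clear liquid, then bind, wash and elute. A DNase treatment will follow.

Few agar producers have been tested, so three portions of the spare powder go first. I want enough RNA for a library and a 28S/18S ratio of at least 1.0. If they pass, all twenty-four samples get identical treatment, with warmed and control tubes mixed in each run.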